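Even on ice, plasma cells leak antibody, I read today. When they are loaded together into tiny capture particles, some reaches the wrong particle and stays bound, so its occupant gets credit for secretion it never performed.

I also read that natural killer cells take the marker CD3 from activated T cells they touch, and so get discarded as T cells during flow cytometry. Both signals testify to a past event, yet are read as describing the present occupant.

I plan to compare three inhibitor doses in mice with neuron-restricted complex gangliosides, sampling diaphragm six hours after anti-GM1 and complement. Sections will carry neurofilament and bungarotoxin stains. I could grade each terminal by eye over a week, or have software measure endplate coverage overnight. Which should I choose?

Coverage also treats a lasting trace as current evidence, and traces can remain when the source has gone. Neurofilament is my stray antibody, although it stays home while the structure around it fails. In this model it can fragment and still cover the endplate, so the software would overrate injured terminals and flatten my dose response.

With no transfer to prevent, I'll spend the week grading. Using criteria fixed on pilot tissue, I'll classify at least 100 bungarotoxin-selected endplates per mouse, blind, as normal, fragmented or absent. Percentage with continuous branching will be primary, and fragmented will count as injured.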